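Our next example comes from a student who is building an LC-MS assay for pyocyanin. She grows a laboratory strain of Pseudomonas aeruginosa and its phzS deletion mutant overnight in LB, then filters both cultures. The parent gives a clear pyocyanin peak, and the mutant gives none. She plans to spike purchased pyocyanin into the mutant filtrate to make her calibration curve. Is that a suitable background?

These chromatograms differ because PhzS makes pyocyanin from 5-methylphenazine-1-carboxylic acid (5MPCA). Trouble comes when people expect the mutant to supply that intermediate, since its supernatant may contain almost none. Labs differ on this, so check by LC-MS. For that purpose, you would use E. coli expressing phzA-G, phzM and a late-frameshifted phzS. Our student, however, needs only spent medium without pyocyanin, and she has confirmed that she has it. She should spike in her standards, run an unspiked blank and fit the curve as usual.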